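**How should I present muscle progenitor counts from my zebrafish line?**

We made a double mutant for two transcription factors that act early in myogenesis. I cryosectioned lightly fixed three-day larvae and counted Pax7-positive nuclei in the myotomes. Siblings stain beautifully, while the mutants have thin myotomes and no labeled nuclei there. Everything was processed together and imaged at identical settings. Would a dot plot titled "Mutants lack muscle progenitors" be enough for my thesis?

**Best answer**

That title goes beyond your data. If either factor helps drive Pax7 expression, mutant progenitors could still be there with too little protein to register. Siblings only show that you can detect a normal amount. Bright Pax7 in the nearby spinal cord would not settle it either, since that tissue may regulate the gene differently.

Work out the staining on the mutants themselves:

1. Cut adjacent 10–12 µm sections, confirm with myosin staining that the series contains muscle, and rehydrate in PBS.
2. Assign slides to citrate only, acetone only, or both. Give each group a no-primary control.
3. Heat the citrate groups in pH 6 citrate at 95°C for 15 minutes, and let them cool for 20 minutes.
4. Put the acetone groups in **acetone at −20°C for 10 minutes, then air-dry for 10 minutes**. This is the key addition, because it can reveal weak Pax7 that citrate and Triton leave invisible.
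5. Block everything in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature.
6. Incubate with primary overnight at 4°C, wash, and add secondary for 45–60 minutes at room temperature. Wash, counterstain and mount.
7. Pick the treatment giving the clearest specific nuclear signal in mutants, then repeat both genotypes with it.
8. Plot cells per myosin-positive area. Report brightness separately, comparing only identically processed slides.

The support for acetone is thin and comes from mouse tissue. Whether it should replace or follow citrate is unsettled, which is why you need all three groups. It can also damage fluorescent reporters, so check any transgene you rely on.

If you still get zero, show that the stain finds these progenitors in mutants wherever they persist, perhaps in younger fish. Also examine MyoD, myogenin or a lineage label, since cells may have differentiated or just lost Pax7. Until then, title the plot "No Pax7-positive myotome cells were detected under these conditions."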